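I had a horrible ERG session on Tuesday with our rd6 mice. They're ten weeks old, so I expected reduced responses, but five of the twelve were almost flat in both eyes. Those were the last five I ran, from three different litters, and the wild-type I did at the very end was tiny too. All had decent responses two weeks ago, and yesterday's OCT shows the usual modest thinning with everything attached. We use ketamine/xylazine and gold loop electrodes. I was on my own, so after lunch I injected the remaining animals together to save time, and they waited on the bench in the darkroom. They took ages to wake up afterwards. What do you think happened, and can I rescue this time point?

Most likely they got cold during a long wait under anaesthetic. Ketamine/xylazine impairs thermoregulation, and cooling sharply reduces the ERG and delays waking. The tiny wild-type response, run order and unchanged OCT all argue against sudden degeneration, so you can very probably rescue the time point.

Two other things may have contributed:

- Their corneas may have dried and their lenses clouded, which happens quickly under this anaesthetic. Both usually recover, but check that the eyes are clear before repeating.
- Electrode contact or a lead may have deteriorated. Look for noise or rising impedance in Tuesday's records, whereas small, delayed responses on a clean baseline would favour cold.

Once they've had three to seven days to recover and are back to their usual weight, repeat the recordings, provided your animal protocol allows another anaesthetic. As rd6 progresses slowly, a week's slip matters little. Ideally rerun all twelve in mixed order, or at least the five plus two or three that recorded well, to link the sessions.

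- Dark-adapt overnight and run a wild-type first and last. If the first is small despite being warm, check the electrodes, flash output and light leaks before injecting anyone else.
- Inject each mouse only when the rig is free, and start recording at a fixed interval, about ten minutes later.
- Hold rectal temperature near 37°C from induction, and keep them warm until they're walking. Atipamezole at about 1 mg/kg speeds recovery if approved.
- Lubricate the eyes as soon as the dilating drops have been applied.

Exclude Tuesday's affected recordings as a documented technical failure, including any from that injected batch that look acceptable, and report the actual age at retest. Don't try to scale them to the wild-type. Working alone, you can save time by weighing everyone the day before and preparing labelled syringes in advance.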